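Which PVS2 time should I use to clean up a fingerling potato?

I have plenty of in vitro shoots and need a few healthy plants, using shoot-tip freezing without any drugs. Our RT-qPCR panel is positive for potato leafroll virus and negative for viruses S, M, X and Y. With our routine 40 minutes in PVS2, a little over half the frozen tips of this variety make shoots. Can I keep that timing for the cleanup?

Most people would start with the exposure that already gives good regrowth, and for your plants that is the right choice.

It falls short when freezing alone has to remove a stubborn virus such as Potato virus S or M. Those probably persist in cells close to the meristem, which a well-tuned protocol protects. In that situation you would extend PVS2 until only about 3–5% of frozen tips regrow, and accept the losses.

Your panel, however, shows only leafroll virus, which is limited to the phloem. The meristem has no differentiated phloem, and the older tissue carrying the virus tends to die on freezing even at ordinary exposures. A harsher treatment would throw away useful plants.

So keep your 40 minutes. Excise tips of about 1 mm, then preculture, freeze, thaw and recover them as you normally do. Label each shoot as a separate line, since some may still be infected. Run RT-qPCR after three months, and confirm the negatives after three more months in the greenhouse before distributing anything.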